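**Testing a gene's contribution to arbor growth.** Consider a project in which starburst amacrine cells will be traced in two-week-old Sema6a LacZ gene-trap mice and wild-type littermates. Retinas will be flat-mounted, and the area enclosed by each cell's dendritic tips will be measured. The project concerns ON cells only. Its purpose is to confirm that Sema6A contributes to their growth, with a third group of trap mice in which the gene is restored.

A trap calls for a deletion when normal-looking cells are to be declared independent of the gene. OFF starburst cells illustrate the danger, since this allele appears to spare them while deletion almost halves their area. The present project makes no claim about spared cells. ON defects are visible in the trap, and even partial loss of function can establish a contribution. Use the existing line, match age, background and labeling, and trace blind to genotype. If arbors are smaller and restoring the gene rescues them, conclude that Sema6A contributes to their growth.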